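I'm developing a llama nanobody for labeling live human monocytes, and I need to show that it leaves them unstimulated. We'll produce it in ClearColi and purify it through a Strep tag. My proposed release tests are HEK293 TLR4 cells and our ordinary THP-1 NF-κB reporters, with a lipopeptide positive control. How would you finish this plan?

Add THP-1 reporters that carry extra TLR4, MD2 and CD14. ClearColi protein can activate them strongly while leaving HEK293 TLR4 cells silent. The parent THP-1 line reacts only weakly, even with an excellent lipopeptide response, so both your tests could reassure you wrongly.

Mammalian production avoids this background. If you stay with bacteria, include polymyxin B resin, which strongly reduces it. Dialyze into phosphate buffer, pH 7.4, with 150 mM NaCl, and hold some nanobody back. Wash 200 µl of resin twice in endotoxin-free PBS, mix continuously with 1 mg in 1 ml for 8 hours at room temperature, and remove the beads. Check yield and binding.

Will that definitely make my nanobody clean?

No. The benefit is known for one cobalt-purified protein on one reporter clone, and removal may be incomplete. Your purification differs, so compare treated and untreated nanobody at equal concentrations on the engineered reporters, alongside buffer, ultrapure LPS and lipopeptide.

If untreated material is silent and the controls work, omit the resin. Otherwise treat, retest and confirm on monocytes. Should activity linger, test a mammalian version before rejecting the nanobody.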